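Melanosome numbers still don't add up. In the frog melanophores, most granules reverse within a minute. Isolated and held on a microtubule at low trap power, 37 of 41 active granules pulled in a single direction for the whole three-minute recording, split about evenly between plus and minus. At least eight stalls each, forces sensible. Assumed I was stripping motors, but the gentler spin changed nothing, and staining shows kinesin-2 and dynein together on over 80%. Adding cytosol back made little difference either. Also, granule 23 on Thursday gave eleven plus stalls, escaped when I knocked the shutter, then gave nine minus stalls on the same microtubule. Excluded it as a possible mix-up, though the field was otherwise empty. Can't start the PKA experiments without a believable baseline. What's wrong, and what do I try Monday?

Granule 23 is probably your answer. I suspect each granule stays in one orientation, so only the motors on the patch facing the microtubule can engage. Bound motors and the nearby coverslip probably restrict rotation, and a slightly elongated or irregular granule also aligns in the beam. If motors are sparse or clustered, that patch will often hold just one type, and others diffusing through the membrane may leave it before they can bind. When you knocked the shutter, the granule could tumble and present another patch. That would also explain the even split, the double staining, and why neither the spin nor cytosol helped. It's only one event, but easy to test.

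On Monday, take about 20 granules in otherwise empty fields. Record five or so stalls, lift each clear of the microtubule and coverslip, shutter the trap for a second or two, then recapture it and return it to the same spot. Aim for six active placements, with video running to prove identity. With your even split, six independent placements leave under a 5% chance of missing one motor. Interleave controls where you lift and replace it with the trap on. If orientation is responsible, up to about half the releases should switch direction, and few of the controls if the beam holds them aligned.

If both treatments cause switching, either the granule turns during the lift or one team stays dominant until contact is broken. Watch for rotation in the video, or turn the polarisation with a half-wave plate, if you have one, to try reorienting it in place. If neither does, consider light damage, since melanin absorbs even in the near infrared, or a regulatory state fixed at isolation. Film granules that have never been trapped: reversals there implicate the trap, while one-way runs point to the prep or to something the cell supplies, such as neighbouring microtubules touching other faces of the granule.

For the PKA baseline, use the fraction of plus placements per granule over several releases, with the granule as your replicate, since consecutive stalls probably resample the same motors. If recapture is too fiddly, use plus and minus run frequencies and lengths from the untrapped movies. And put granule 23 back in, flagged as an interrupted recording.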